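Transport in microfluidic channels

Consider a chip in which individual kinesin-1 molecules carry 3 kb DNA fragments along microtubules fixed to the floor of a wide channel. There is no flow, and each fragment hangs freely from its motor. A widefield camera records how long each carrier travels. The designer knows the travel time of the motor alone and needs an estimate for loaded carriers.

Negligible drag does not guarantee unchanged travel times. A large fragment slows a detached motor's diffusion, probably allowing it to rebind unnoticed, so several runs appear as one. Provisionally multiply the bare duration by 1.5, which corresponds to rescuing one escape in three. Because supporting evidence is limited, label the DNA in a separate color and compare loaded with unloaded motors in the same channel. The allowance applies only to free cargo. An anchored, stretched fragment pulls a detached motor backward, making the interruption visible as a slip if it is large enough to resolve.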